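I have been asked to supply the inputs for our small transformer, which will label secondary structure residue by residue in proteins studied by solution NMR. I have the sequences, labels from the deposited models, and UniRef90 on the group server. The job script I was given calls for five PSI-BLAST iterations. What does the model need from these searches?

I need profiles that describe the query itself. By round 5, remote relatives with different local structures have probably diluted that description, which could cost two or three accuracy points. I'll save the profiles built from the hits of rounds 1 and 2, then concatenate their raw log-odds, 40 values per residue, with the one-hot sequence. Skipping the sigmoid may help slightly too. Findings vary among labs and may not transfer to a transformer, so I'll validate the stack against single rounds, including the fifth, over several seeds.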